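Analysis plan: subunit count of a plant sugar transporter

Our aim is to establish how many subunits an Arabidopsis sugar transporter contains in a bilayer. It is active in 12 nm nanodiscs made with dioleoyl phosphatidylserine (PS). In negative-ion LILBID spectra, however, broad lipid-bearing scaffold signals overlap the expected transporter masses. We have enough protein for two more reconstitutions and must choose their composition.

The customary fix is to swap the anionic lipid for phosphatidylcholine (PC), but this assumes that charge and hydrogen bonding keep extra lipid on the scaffold, and they do not. Given dioleoyl tails, PS, PC and phosphatidylglycerol (PG) persist about equally. PC also persists with short saturated tails, whereas PG falls by around half.

Our first reconstitution will therefore use dimyristoyl PG. The second will pair it with a smaller scaffold, provided the transporter fits, to remove several more adducts.

Before committing protein, we will screen empty discs that elute uniformly on gel filtration, including the original formulation. All will be disrupted at the same laser energy in 50 mM ammonium acetate near pH 7. Each gets a spread-based count, (W − W₀) / m, checked against visible adducts. W and W₀ are the full half-height widths of loaded and bare monomer in daltons, and m is the lipid mass.

Trends from empty discs may miss specific lipid sites on the transporter, so we will inspect its peaks separately. We will also confirm activity in PG before assigning a subunit count, because headgroups can alter both function and oligomeric state.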